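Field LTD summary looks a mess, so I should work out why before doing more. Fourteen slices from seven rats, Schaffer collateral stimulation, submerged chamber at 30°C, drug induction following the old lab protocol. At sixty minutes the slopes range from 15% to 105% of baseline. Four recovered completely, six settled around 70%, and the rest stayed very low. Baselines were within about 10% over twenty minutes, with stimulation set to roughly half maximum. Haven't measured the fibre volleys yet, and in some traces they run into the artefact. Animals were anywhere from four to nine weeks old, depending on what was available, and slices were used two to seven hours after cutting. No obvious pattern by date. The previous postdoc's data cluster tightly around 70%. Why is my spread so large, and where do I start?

I suspect two things: damage in your very low slices, and weak induction in those that recovered. Age and inconsistent drug exposure could drive either.

Start with the fibre volleys, comparing baseline with sixty minutes wherever they're measurable. A shrinking volley suggests damage or electrode movement, while a stable one doesn't exclude postsynaptic injury. Then plot LTD against age and time since cutting, marked by rat. Sister slices agreeing would implicate the animal or preparation, and disagreeing would implicate delivery or slice health. Also check the postdoc's ages, flow rate and exclusions.

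Next time use five to six week rats, two to five hours after cutting, with fresh drug and dye-timed delivery. Shorter pulses and wider electrode spacing should uncover the volley. If the drug is NMDA and some slices still collapse, test an immediate 5 minute chase of 100 µM APV, since lingering NMDA may injure cells during washout.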